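How long should you wait before recording a failure? A multi-subunit enzyme refolded with a reversibly binding chaperone can be nearly folded yet show little initial activity, because the chaperone keeps recapturing subunits and delays assembly. Its full rate may take ten minutes or more to appear.

Likewise, the oxidative burst of neutrophils in stimulated horse blood peaks much later than reported for several other mammals. Nobody knows why, but their recording window cuts it off mid-rise. Both measurements end too soon and understate what the sample can do.

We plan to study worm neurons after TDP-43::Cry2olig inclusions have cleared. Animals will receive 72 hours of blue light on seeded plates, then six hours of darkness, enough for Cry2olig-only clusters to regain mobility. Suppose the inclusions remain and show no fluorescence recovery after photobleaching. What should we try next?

This cutoff comes from a quick control, so a slower reversal would register as none. Like the lagging enzyme, the inclusions may just need longer, and we could discard a usable strain. Despite immobility at six hours, they can dissolve at around twelve. Findings vary among labs, so test for this. Continuous recording is unsuitable, since blue imaging light can reactivate Cry2olig.

1. Image separate cohorts after 0, 1, 6, 12, 16 and 24 dark hours.
2. Count inclusions along 20 micrometers of neurite, subtracting age-matched unilluminated counts.
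3. Confirm reversal by finding mainly nuclear signal in intact neurons.
4. Schedule recovery assays after the measured decline, and assays needing inclusions before it.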